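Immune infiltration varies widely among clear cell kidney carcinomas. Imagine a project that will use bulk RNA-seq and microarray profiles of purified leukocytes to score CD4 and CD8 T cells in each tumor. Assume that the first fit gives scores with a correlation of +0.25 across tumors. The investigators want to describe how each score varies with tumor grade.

The standard analysis is appropriate for this project, and it proceeds in five steps.

1. Work with this cancer type alone, and batch-correct the tumors and references together, because they come from different platforms.
2. Compare the reference profiles. Among any cell types correlated at 0.9 or above, retain only one, since nearly identical profiles are difficult to separate.
3. Find the top 1% most expressed signature genes in each reference. Combine these lists and remove their genes from the analysis, which limits the influence of very large values on squared error.
4. Estimate each tumor's coefficients by nonnegative least squares.
5. Before interpreting either subset, calculate Pearson's r between the CD4 and CD8 coefficients across tumors.

The fifth step determines whether more fitting is needed. In a few cancers, including thyroid carcinoma and uterine carcinosarcoma when TCGA RNA-seq is fitted to microarray references, r reaches -0.3 or below. That pattern is best handled as an artifact. A workable response, though without demonstrated gains in accuracy, is to remove each tumor's leading signature gene from all tumors and references and refit until r exceeds -0.3.

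Here the first value is +0.25, so there is no inverse relationship to address. Further deletion would have no purpose and could sacrifice genes that distinguish the two populations.

The ordinary limits of interpretation still apply. Each coefficient can be compared across tumors, but CD4 and CD8 coefficients are on different scales. Their sum is therefore not total T-cell content, and their quotient is not a cell ratio. Passing the correlation check also does not establish accuracy, so a conclusion that grade relates specifically to one subset calls for staining of both.

The investigators should keep the original fit, report r = +0.25 with no additional genes removed, and proceed to the comparison by grade.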